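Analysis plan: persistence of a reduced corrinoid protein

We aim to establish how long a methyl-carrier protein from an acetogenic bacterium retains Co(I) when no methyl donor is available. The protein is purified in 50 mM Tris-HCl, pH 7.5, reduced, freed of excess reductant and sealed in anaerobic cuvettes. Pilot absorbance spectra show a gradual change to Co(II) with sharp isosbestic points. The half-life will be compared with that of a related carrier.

No half-life will be assigned to the protein until it has been measured in two buffers. Isosbestic points indicate a clean conversion, but they cannot show whether the buffer drives it. Co(I) bound to the photoreceptor CarH decays faster in Tris than in phosphate under anaerobic conditions. That evidence comes from one protein and the mechanism is unsettled, so we will test our carrier directly.

1. Exchange half the preparation thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. A tenfold dilution would leave 5 mM Tris.
2. Run both halves together, matching pH, ionic strength, temperature, degassing, reduction and light exposure.
3. Monitor Co(I) near 388 nm and Co(II) near 475 nm. Fit exponential traces to A(t) = A∞ + ΔA·exp(−kt), and calculate the half-life as ln(2)/k.
4. If rates differ, add Tris back to the phosphate sample. A rate that rises with concentration implicates it.

The two carriers will be compared only in the same buffer. Each half-life will be reported as a lower bound on what the protein can sustain, alongside buffer, concentration, pH and temperature.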